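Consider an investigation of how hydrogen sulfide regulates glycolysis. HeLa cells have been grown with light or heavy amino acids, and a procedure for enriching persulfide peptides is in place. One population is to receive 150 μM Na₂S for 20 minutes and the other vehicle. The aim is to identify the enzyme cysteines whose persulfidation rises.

Establish first that the treatment produces a response. Short exposures to sulfide salts can raise almost no sites, as in HEK293 cells, although polysulfide or hours of GYY4137 raises most. Experience differs among laboratories, however. In other cells, 1 to 24 hours of sulfide can increase total persulfidation, and the discrepancy remains unexplained.

Therefore, pilot Na₂S against vehicle in your own cells and assay, including the polysulfide Na₂S₄ (200 μM, 30 minutes) as a positive control. Proceed if sulfide raises the ratios. If only polysulfide does, explore other sulfide doses and times. If both are flat, check reagents, enrichment, and normalization.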